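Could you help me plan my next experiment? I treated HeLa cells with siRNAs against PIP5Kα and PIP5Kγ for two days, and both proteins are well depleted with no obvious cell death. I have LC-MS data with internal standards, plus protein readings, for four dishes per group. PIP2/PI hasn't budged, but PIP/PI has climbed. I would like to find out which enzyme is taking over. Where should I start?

A quick claim that another enzyme takes over could report a real PIP2 loss as no change. Depleting both kinases can reduce PI without killing cells. Matching 15% falls in PI and PIP2 would flatten your ratio and lift PIP/PI by about 18% with no extra PIP. How often PI falls is unknown, so check yours.

Start by dividing PI by its internal standard only. Compare equally seeded dishes within each experiment, consulting protein to judge whether you simply have fewer cells. Trust your ratios only if the confidence interval excludes a decline big enough to matter.

Otherwise, recalculate each lipid against its standard and protein. For 80% power, you need roughly 16 × (CV/d)² dishes per group, where CV is the control coefficient of variation and d is the fractional change. Four dishes resolve only changes around twice the CV, so your answer may be "undetermined".

In that event, titrate a pan-PIP5K inhibitor on cells for 30 minutes, verify PI again and repeat with another compound. Look for a compensating enzyme only after showing that PIP2 is maintained.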